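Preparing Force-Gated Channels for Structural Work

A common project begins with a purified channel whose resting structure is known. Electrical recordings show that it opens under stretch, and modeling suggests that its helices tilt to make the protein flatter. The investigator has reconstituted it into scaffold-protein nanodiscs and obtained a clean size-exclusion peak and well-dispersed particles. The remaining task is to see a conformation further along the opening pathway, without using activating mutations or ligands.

The significant detail is the scaffold, which fixes the area of the membrane. Lipids confined in this way need not behave as they do in bulk, so picking the thinnest bilayer can fail. MscL remains closed in DMPC or DOPC discs, whereas DSPC, handled far below its 55 °C transition, favors flattened, expanded forms. Sparse lipids stretching to fill the disc may be responsible. The mechanism is unsettled, and other channels must be tested individually.

1. Begin with DSPC, alongside a DOPC or native-lipid control in the same scaffold.
2. Solubilize each lipid in buffer containing 20 mM cholate and 0.05% DDM. Use His-tagged channel, untagged MSP1D1 and lipid near a 1:1:80 molar ratio, allowing space for several rings of lipid.
3. Hold for 40 minutes at room temperature, treat with adsorbent beads overnight at 4 °C, and purify by nickel affinity. Extra heat or lipid could diminish the effect, though this is untested.
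4. Screen by DEER, labeling a moving helix where function is preserved. A pentamer produces two distances per state. Apply power scaling to suppress multispin artifacts.
5. Scale the observed distribution P and simulated closed distribution Q to sum to one. Find the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, with F denoting cumulative distributions and Δr the bin width. Select preparations whose overlap is consistently below the control's and whose distance is above it.
6. Collect a large dataset and classify initially without symmetry, watching for squat side views and enlarged pores. Budget for as little as one final particle per movie and a map without side chains.
7. Seek independent support from increased deuterium uptake at the pore entrance.

Report such a structure as expanded. For MscL, expect a pore only about a third of the estimated open diameter, and do not presume the same behavior in liposomes.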